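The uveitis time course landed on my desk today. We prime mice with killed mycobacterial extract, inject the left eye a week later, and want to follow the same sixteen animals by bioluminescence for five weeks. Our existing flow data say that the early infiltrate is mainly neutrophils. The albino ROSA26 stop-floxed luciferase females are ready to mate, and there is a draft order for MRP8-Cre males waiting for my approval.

I'm changing that order to LysM-Cre. MRP8-Cre, also called S100A8-Cre, matches the cell type on paper, yet a neutrophil-filled eye can look no brighter than its partner while the mouse is alive. Light from nearby skin may be responsible, though nobody has established that. What I need is an eye that stands out from its surroundings. I can recover the neutrophil fraction of LysM's broader myeloid signal by cytometry.

Support for this choice is slim, so a few mice go first. Ten minutes after luciferin, with pupils dilated and ears and snout shielded, I'll average three exposures of three minutes each.

Background can shift severalfold between days, so my readout will be (left eye flux − right eye flux) / crown fur flux, all from one session. It should beat baseline and shams, peak around day 2, and subside along with the flow counts. Optical coherence tomography will confirm disease.

If diseased eyes show no contrast, I'll image the globes excised and cleaned. A difference appearing only then would point to masking.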